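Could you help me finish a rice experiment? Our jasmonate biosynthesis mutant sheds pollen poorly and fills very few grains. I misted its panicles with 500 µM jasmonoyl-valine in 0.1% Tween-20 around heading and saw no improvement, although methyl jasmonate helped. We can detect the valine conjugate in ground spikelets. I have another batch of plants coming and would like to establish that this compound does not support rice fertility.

First, mist a group with 500 µM jasmonoyl-isoleucine (JA-Ile), exactly as you applied your candidate. Although it is the active hormone, sprayed JA-Ile scarcely rescues sterile Arabidopsis, where methyl jasmonate succeeds. Support for that is limited, and this group will tell you whether rice behaves similarly.

Keep your vehicle control, isolate the methyl jasmonate plants, and count filled grains per plant. Ground spikelets cannot show that anything entered the anthers in time. If JA-Ile fails, call your result inconclusive and explore application inside florets. Retest jasmonoyl-valine once JA-Ile consistently restores grain set.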